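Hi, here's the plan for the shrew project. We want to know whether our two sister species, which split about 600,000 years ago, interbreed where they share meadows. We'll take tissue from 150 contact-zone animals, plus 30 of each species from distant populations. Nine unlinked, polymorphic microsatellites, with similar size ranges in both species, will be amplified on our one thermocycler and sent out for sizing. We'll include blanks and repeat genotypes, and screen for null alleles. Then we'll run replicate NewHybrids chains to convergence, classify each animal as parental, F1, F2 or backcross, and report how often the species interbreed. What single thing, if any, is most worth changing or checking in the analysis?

The laboratory workload is modest: 210 animals at nine loci require about 1,900 reactions, or twenty plates without multiplexing, which one thermocycler can handle. Blanks, repeats and null-allele screening address the main genotyping errors. Sampling is also reasonable, since 150 animals give about a 95% chance of including at least one hybrid if hybrids make up 2% of the population.

Recognizing that hybrid is harder. With nine fully diagnostic loci, an F1 would be heterozygous for species-specific alleles at every locus, and a first backcross would look parental only once in 512 cases. These loci, however, have similar size ranges in both species. A split 600,000 years ago represents roughly as many shrew generations, so a mutation rate near one in ten thousand gives dozens of mutations per locus along each lineage. Allele frequencies may have diverged considerably, but repeated stepwise changes within the same range also produce alleles of identical length. If the panel carries the information of only two or three diagnostic loci, 12 to 25% of backcrosses would look parental, and F2s would be poorly separated from other classes. Conversely, misclassifying just 2% of pure animals would create three hybrids, potentially as many as really exist. Converged chains cannot exclude either error, because they can agree on poorly informative data.

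The main risk is therefore that the reported hybrid frequency reflects marker resolution as much as interbreeding, and the most valuable check is a simulation of assignment accuracy. Generate parentals, F1s, F2s and backcrosses from the reference allele frequencies, allowing for their estimation from only 30 animals each, and analyze realistic, mostly parental mixtures with the intended NewHybrids settings. The resulting error rates should determine whether the study reports separate classes, gives only a pooled hybrid frequency, or needs more loci before making either claim.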